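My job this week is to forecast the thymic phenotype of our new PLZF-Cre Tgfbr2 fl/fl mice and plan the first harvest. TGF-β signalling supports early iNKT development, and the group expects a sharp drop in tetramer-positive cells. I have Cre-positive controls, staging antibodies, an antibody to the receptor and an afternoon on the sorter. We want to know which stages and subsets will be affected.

I cannot forecast this from the onset of PLZF expression. The same driver leaves iNKT populations normal with floxed Il2rb, despite a severe germline defect, because excision is slow and partial and receptor persists. Tgfbr2 could behave differently if it recombines readily and its protein turns over fast, so I need its own timeline.

I will sort stages 0 to 3, pooling the scarce early cells if necessary, and quantify excision by PCR. For each stage, I will divide mutant receptor fluorescence by control fluorescence after subtracting background from both, remembering that the mutant sample includes escapees. Only if most cells lose the protein before the step that needs it will I predict a sharp drop.

A deleted fraction that dwindles with maturation would point to selection for escapees, while an increase would suggest tolerated deletion. TGF-β-induced SMAD2/3 phosphorylation will test for remaining signalling. I will also request a CD4-Cre comparison, validated separately and harvested young because those mice develop severe inflammation. Normal counts with receptor still present would leave the requirement unresolved.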